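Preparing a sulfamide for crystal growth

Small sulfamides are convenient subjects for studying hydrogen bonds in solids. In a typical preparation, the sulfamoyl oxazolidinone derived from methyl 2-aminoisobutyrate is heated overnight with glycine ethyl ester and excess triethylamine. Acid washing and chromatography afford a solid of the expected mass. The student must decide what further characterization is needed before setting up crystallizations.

Routine proton and carbon NMR, together with a purity check, will suffice. Extended heating with base can produce diastereomers when the amino esters carry acidic hydrogens at stereocentres, and such substrates are better coupled cold through a sulfamoyl chloride. Here neither partner has a stereocentre: the α-carbon of glycine bears two hydrogens, and that of aminoisobutyrate bears two methyl groups. The heated procedure is therefore appropriate. Compare any extra signals with starting materials, released oxazolidinone and symmetrical byproducts, purify again if necessary, and proceed to grow crystals.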